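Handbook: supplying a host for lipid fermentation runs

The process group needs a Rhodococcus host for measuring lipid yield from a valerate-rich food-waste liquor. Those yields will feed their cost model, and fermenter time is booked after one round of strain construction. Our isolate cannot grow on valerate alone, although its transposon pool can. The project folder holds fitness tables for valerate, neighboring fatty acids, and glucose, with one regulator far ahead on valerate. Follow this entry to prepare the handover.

Pooled fitness measures relative enrichment, so when most mutants cannot grow, a barely viable host can lead by a wide margin. A cost model based on that host could wrongly condemn the feedstock.

1. Shortlist all regulators with valerate fitness above 1 and t above 4. A second repressor can matter despite a small score.
2. Find one that scores strongly on neighboring acids but not glucose, beside negatively scoring catabolic genes. Prefer targets that complement the leader's, since the whole pathway must operate.
3. Commission both in-frame singles and their double in the same round. The screen cannot assess combinations, and a deletion that is useless alone may be essential to the pair.
4. Compare lag, rate, and final density against the parent, in replicate, on each acid. Pairing is not well established, cannot replace absent enzymes, and needs checking for trade-offs.
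5. Measure each acid's depletion from the liquor, because growth there need not mean valerate consumption.
6. Hand over the best performer, choosing a single if it ties, so that yields come from a verified host.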